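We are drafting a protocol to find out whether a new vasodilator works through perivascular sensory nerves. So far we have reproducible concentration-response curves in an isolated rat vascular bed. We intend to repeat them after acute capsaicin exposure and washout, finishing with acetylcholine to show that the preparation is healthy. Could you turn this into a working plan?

Build the plan around a separate test of nitric oxide (NO). Capsaicin discharges CGRP from nerves, and this peptide can largely stop stimulated endothelial NO output within an hour. Your closing acetylcholine dose would miss that because prostanoids compensate. Support comes only from one group's rat mesentery work, so verify it in your bed.

1. Assign companion preparations to capsaicin or time-matched vehicle, testing at baseline and at your intended dosing time. Maintain 10 µM indomethacin from 15 minutes beforehand, contract with 70 mM KCl (replacing sodium equally), and apply 100 nM acetylcholine for one minute.

2. Check the muscle with 300 nM SNAP for two minutes. If this response holds while acetylcholine's falls, report endothelial impairment.

3. Record your curves under phenylephrine and indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes.

4. Under both inhibitors at comparable tone, subtract post-capsaicin percentage relaxation from post-vehicle relaxation. A remainder favours nerves. No remainder leaves either NO loss or a serial nerve and NO pathway possible.

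5. Seek confirmation using 300 nM CGRP(8–37) in place of capsaicin.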